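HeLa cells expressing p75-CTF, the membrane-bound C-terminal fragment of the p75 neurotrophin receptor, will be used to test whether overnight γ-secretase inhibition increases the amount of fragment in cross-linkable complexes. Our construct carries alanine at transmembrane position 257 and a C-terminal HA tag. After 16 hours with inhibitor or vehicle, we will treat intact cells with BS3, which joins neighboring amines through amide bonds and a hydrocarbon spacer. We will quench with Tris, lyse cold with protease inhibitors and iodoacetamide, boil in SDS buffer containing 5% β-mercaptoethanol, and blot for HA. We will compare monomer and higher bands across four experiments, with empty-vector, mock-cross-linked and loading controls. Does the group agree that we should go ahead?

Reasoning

BS3 is charged and stays outside intact cells, so does this fragment offer it anything to react with? Most of the ectodomain is gone, and the cytoplasmic lysines are out of reach. However, a short extracellular stub remains, and even without a lysine, its free N-terminus supplies a primary amine. When two transmembrane helices pack together, their flexible stubs emerge about a nanometer apart, which suits a spacer of roughly 1.1 nanometers. Capture may be incomplete, but the same chemistry applies in both arms, so the comparison holds.

Will the complexes survive boiling in β-mercaptoethanol? Reduction would split a linker containing a disulfide, but amide bonds and a hydrocarbon chain will stay intact. What about position 257? The native cysteine there can form a disulfide between p75 molecules, and alanine removes that possibility. BS3 needs only proximity and amines, though, so it can still capture noncovalent partners. Tris quenches leftover reagent before lysis, while iodoacetamide and reduction deal with stray disulfides. Any SDS-resistant association will show up in the mock-cross-linked lanes.

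Could simple accumulation mislead me? Blocking γ-secretase spares its substrate, so there should be more fragment, and more fragment can give more complexes without any change in affinity. That would matter for a claim that each molecule becomes more prone to associate. The question here is whether the amount in cross-linkable complexes rises, and an increase driven by accumulation is a valid answer. The monomer bands will put that increase in context.

Finally, might the HA blot confuse the fragment with its cleavage product? The released intracellular domain keeps the tag, but it is smaller and lies inside the cell, away from BS3, so it should not contribute cross-linked bands. The tag is sheltered for the same reason, and empty vector identifies unrelated signals.

I am fairly confident that the chemistry and controls suit the question being asked. I agree that the group should go ahead as planned.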